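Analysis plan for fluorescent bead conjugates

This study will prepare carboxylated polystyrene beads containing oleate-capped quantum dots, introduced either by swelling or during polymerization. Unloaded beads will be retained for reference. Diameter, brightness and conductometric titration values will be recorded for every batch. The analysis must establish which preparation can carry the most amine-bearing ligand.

Batches will be ranked by reporter coupling, measured in replicate alongside unloaded beads. Titration will not decide the ranking, because dots accumulate at the surface and can reduce usable carboxyls while raising the titrated total. Beads will be activated with EDC/sulfo-NHS, saturated with the cleavable amine N-APPA, washed and treated with TCEP. Pooled supernatants will be read at 343 nm against no-EDC controls. Capacity in nmol/mg will equal 10⁶AV/(8,000lm), using corrected absorbance A, volume V in mL, path l in cm and bead mass m in mg.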